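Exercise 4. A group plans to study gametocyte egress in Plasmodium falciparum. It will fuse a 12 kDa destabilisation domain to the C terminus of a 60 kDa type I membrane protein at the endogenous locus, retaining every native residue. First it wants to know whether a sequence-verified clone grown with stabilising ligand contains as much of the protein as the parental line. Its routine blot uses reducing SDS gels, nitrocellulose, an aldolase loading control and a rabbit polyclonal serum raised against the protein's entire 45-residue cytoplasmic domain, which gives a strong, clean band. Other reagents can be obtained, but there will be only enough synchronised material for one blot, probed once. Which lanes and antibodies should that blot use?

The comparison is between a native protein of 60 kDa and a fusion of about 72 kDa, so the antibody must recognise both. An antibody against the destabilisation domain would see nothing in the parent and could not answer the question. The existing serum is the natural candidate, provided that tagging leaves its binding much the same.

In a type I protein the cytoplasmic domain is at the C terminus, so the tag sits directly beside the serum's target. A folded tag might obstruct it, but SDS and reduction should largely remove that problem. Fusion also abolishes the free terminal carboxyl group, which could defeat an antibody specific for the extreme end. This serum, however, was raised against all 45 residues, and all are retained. Does that mean its antibodies are spread along the tail? It need not. A rabbit may respond to only one or two sites on so short an immunogen, and if the dominant site includes the free end, most or all of the binding could go. The strong parental band would look the same either way.

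I cannot work out from these facts whether this serum behaves like that. Only testing it on a known amount of fusion would tell. But a faint or missing 72 kDa band could mean either little protein or poor recognition, and there is no second probing to separate them. The ectodomain is identical in both lines and far from the junction, so an antibody against it avoids the ambiguity.

The group should run a marker and equal numbers of stage-matched parent and clone, both grown with ligand, and probe with an ectodomain antibody plus anti-aldolase, omitting the tail serum. It should first confirm on ordinary parental lysate containing the protein that the new antibody works after reduction, and it should include half and quarter parental loads to check proportionality. I am fairly confident that the normalised 72 and 60 kDa bands would then reveal a twofold difference.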